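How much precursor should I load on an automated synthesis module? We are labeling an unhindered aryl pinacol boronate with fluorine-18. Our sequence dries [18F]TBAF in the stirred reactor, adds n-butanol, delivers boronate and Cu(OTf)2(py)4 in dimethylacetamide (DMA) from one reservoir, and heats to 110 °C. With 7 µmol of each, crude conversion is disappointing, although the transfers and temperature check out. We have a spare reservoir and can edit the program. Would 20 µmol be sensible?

Move the copper to your spare reservoir and program it to stir with the fluoride for 5 minutes at room temperature before any boronate enters. At your loading, this can roughly double conversion. A shared reservoir never gives copper and fluoride time alone, and going to 20 µmol could simply mask that loss. The suggested reason, which is not established, is that a copper–fluoride complex forms and helps transmetalation.

Set up the sequence as follows.

1. Fill one reservoir with 7 µmol of copper complex (about 4.9 mg) in 100 µL DMA. Fill the other with 7 µmol of boronate in 300 µL DMA. Its mass in mg is 7 × molecular weight / 1000. Check that these small volumes transfer fully.
2. Dry the fluoride using little base, such as 0.75 µmol tetrabutylammonium bicarbonate.
3. Bring the reactor back to room temperature and deliver 200 µL n-butanol. This makes the final butanol:DMA ratio 1:2, and much less alcohol lowers conversion.
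4. Deliver the copper alone and stir for 5 minutes.
5. Deliver the boronate and stir at 110 °C for 10–15 minutes.
6. Cool, then quench with 1 mL water.

Run the old and new programs a few times each, since support for the stir is limited to a single substrate and its length has not been optimized. With the stir in place, reduce copper and boronate together as far as your target allows. Pick the heating time t, in minutes, with the highest conversion × 2^(−t/109.7).

Finally, verify the product by HPLC co-injection, and use an authentic standard to show that the protodeboronated arene separates from it, as that impurity may bind your target too. Extra copper brings only a small gain and more cleanup. If you later move to a hindered boronate, do not count on the stir to rescue it.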